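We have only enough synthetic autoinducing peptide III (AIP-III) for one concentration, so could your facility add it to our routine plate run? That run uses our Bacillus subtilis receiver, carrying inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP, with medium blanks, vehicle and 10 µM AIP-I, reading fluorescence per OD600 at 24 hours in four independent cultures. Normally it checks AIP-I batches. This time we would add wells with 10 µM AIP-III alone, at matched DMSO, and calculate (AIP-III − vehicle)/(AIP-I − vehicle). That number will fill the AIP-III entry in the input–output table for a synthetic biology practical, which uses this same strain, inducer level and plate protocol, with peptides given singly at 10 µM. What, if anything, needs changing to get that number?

Let's see what would go into that entry. The reader measures the GFP accumulated by 24 hours, plus background fluorescence, divided by turbidity. Your ratio then says how far AIP-III alone moves that value compared with AIP-I.

Could you get a signal without any response to the peptide? The medium and the Bacillus cells both fluoresce, and P3 may leak when AgrC and AgrA are induced, but the blanks and vehicle account for those. DMSO is matched, and AIP-III has nothing in its structure that fluoresces at GFP wavelengths. A growth effect could shift fluorescence per OD, though you would see it in the OD readings you already collect, and the students would get the same shift.

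Now, could a real interaction give no signal? Yes, because AIP-III normally antagonizes AgrC-I, and an antagonist given alone can look just like an inert peptide. Telling those apart would take a mixture with AIP-I. But the practical gives peptides singly, so that distinction wouldn't alter the table. I wouldn't assume the answer is zero, either. With this much peptide and an induced receptor in a different host, you might get some activation, or a slightly negative value if basal activity is suppressed. Either would be a legitimate entry.

What about the long incubation? The thiolactone could hydrolyze, or Bacillus proteases could degrade the peptide, so a brief response might fade. Conversely, a weak agonist might catch up with AIP-I once the reporter plateaus. Those would matter if you were claiming potency or receptor specificity. Here, though, the students use the same strain, inducer level, concentration and protocol, so those effects are part of the very output you want to tabulate. That also makes one concentration enough.

That leaves the denominator, which has to sit well clear of the noise. Separating AIP-I from vehicle is what this run routinely does, both are measured alongside the new wells, and four independent cultures will show how much the ratio varies.

So nothing needs changing. Add the 10 µM AIP-III wells at matched DMSO and enter the ratio as you proposed.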